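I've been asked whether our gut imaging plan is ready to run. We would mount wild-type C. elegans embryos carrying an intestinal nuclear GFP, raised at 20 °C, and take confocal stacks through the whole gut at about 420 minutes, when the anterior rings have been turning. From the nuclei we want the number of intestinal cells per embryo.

I'd be looking at one thing and reporting another. That flatters a result whenever the visible sign can be right while some further requirement fails, much as a designed protein can be folded and heat-stable yet barely bind its target. In this very tissue, nuclei can lie dorsal and ventral in rings that never turned, hiding a severe defect. To score rotation I'd need membrane boundaries against the midlines, and each cell's original side.

Is there any such gap between a nucleus and a cell count? There would be if cells held several nuclei. But wild-type embryonic gut cells have one each, and binucleate cells only appear after hatching. Wherever a nucleus sits, it stands for one cell.

The plan is ready. I'll count each nucleus once through the stack, expecting about twenty, with no membrane reporter.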